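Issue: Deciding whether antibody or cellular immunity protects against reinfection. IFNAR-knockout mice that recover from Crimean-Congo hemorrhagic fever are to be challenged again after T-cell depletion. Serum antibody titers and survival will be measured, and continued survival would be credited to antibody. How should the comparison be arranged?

Add CD4-only and CD8-only depletions to the combined and isotype groups before rechallenge. During a usually survivable first infection in this strain, removing both subsets can give better survival than removing either, making T cells look unnecessary. Laboratories' findings diverge, and reinfection may behave differently, so test it directly.

Match antibody doses, verify depletion, weigh daily and measure survivors' tissue virus at three weeks. If any depletion worsens survival, recovery or clearance, pursue a cellular contribution. If confidence intervals exclude worthwhile effects on all three, move on to testing antibody by serum transfer.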